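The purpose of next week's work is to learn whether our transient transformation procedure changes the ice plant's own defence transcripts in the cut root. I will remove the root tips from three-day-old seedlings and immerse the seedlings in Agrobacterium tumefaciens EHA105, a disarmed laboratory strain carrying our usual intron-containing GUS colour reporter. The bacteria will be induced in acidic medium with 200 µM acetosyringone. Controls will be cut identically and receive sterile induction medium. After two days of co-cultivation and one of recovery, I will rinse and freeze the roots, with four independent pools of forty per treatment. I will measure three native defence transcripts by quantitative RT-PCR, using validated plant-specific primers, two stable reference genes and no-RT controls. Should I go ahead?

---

A rise in defence transcripts could come from the cut itself, since wounding induces many of the same genes that bacteria do. Acidic medium and acetosyringone might also affect them. But the controls are cut identically and receive the induction medium, so both groups share those influences. Any difference should reflect adding the reporter-carrying bacteria to a cut root. I could not separate bacterial recognition from DNA transfer or GUS expression, but the question concerns their combined effect, so I don't need to.

Rinsing will leave some bacteria attached, and I wonder whether their nucleic acids could distort the measurement. Plant-specific primers should not amplify them, and the no-RT controls would expose a signal from genomic DNA. Bacterial RNA could make up part of the extracted total, so that treated samples contain less plant RNA per reaction. That would dilute the targets and both reference transcripts by the same factor, however, and the factor cancels in the ratio.

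Could a real response be hidden? If only transformed cells near the cut reacted, the rest of the root would dilute their signal. Yet the whole root is immersed, and plant cells can detect bacteria without being transformed. These roots are also small, which limits the dilution. An early burst might fade before harvest, but sampling after co-cultivation and recovery captures the state in which the procedure leaves the tissue, which is a sensible endpoint for this question.

That leaves chance variation among seedlings. Pooling forty roots averages out much of the difference in cutting and infection, while four independent pools per treatment provide real biological replication. A very small shift could escape detection, but defence genes commonly change severalfold when induced, and that should stand out with only three targets to test.

I am fairly confident that this comparison will show whether the procedure changes these three transcripts in the cut root at harvest. Go ahead as planned.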